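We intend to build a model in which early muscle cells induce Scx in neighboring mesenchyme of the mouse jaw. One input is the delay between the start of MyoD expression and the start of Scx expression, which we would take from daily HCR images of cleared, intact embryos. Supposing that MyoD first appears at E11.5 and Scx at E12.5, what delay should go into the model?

A gene scores positive only once its signal becomes distinguishable from background at a sampled stage. Therefore:

First detection = true onset + waiting time to detection.

Subtracting the MyoD equation from the Scx equation gives:

Observed delay = true delay + Scx waiting time − MyoD waiting time.

Your one-day gap equals the true delay only if the waiting times match, which you cannot assume. Whole mounts show no jaw Scx at E11.5, even when doubled probe stains ribs and limb, but fresh-frozen sections already show low facial Scx. The gap could arise entirely from detection.

To shorten the wait, freeze unfixed embryos in OCT, cryosection the face, perform HCR for both genes on the slides, and image uncleared by confocal. Include E11.5 and earlier stages. Require signal inside the jaw, above a no-probe slide at the same settings.

Detection of both genes at E11.5 only puts both onsets at or before that stage, leaving even the sign of the delay undetermined. Keep the delay as a free parameter, and section younger embryos to constrain it.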